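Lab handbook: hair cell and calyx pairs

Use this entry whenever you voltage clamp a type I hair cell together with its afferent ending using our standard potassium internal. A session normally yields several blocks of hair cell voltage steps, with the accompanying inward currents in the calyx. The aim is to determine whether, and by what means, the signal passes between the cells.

A convincing calyx response is not enough. After seal loss, the hair cell pipette delivers K+ during depolarizations and can mimic fast and slow transmission. Glutamate antagonists cannot distinguish the two. Check every block, giving steps 1–3 the most weight.

1. **Turn off leak subtraction and divide presynaptic holding voltage by holding current.** Subtraction hides failure. Expect above roughly 100 MΩ for a usable seal and around 10 MΩ for a nearly open tip.

2. **Step ±10 mV around −100 mV.** Few channels are open there, so membrane capacity transients should be clear. Without a cell, current rises as fast as the filter permits.

3. **Plot presynaptic current against offset-corrected voltage.** Require nonlinear activation and tail currents. A straight line through the origin means failure. Size misleads, since real conductances can approach a failed electrode's 100 nS.

4. **Compare calyx onset and offset.** Artifactual jumps are symmetric. Real responses from hyperpolarized potentials grow gradually, fall suddenly, then decay with several components.

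5. **Step the calyx by +10 mV.** A slow time constant within about 10% of the evoked one suggests the artifact.

6. **Exclude failed blocks and those lacking presynaptic records.** Neither can establish transmission.

7. **Test intact pairs for accumulation.** From end-of-step (ss) and immediate tail values, with voltages corrected for series resistance, compute G = (Iss − Itail)/(Vss − Vtail) and Erev = Vss − Iss/G. Rising cleft K+ should shift Erev positive as outward current increases.

8. **Corroborate the mechanism.** In separate pairs, add 15 mM 4-aminopyridine and 30 mM TEA to the hair cell pipette. Blocking its K+ channels should almost abolish both evoked currents. Calyx action currents mirrored instantly in the hair cell support fast coupling.

The cutoffs rest on limited evidence from young mice, and ejection is inferred. Partial failures may be subtle, so compare each block with the pair's earliest traces.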